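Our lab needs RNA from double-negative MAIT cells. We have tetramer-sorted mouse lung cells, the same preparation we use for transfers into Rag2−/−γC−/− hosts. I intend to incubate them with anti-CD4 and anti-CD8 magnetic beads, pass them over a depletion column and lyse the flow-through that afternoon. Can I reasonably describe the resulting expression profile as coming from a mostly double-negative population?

Yes, you can. Antibodies against these coreceptors fail to yield a double-negative population when given briefly to lymphocyte-deficient hosts soon after MAIT transfer. There the graft subsequently expands, and all three subsets end up near their normal proportions.

Your cells are physically separated and lysed the same day, leaving no opportunity for the population to recover. Run the column as planned and keep the cells cold. Stain an aliquot of flow-through with noncompeting CD4 and CD8 clones, report its purity, and extract RNA from the rest.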